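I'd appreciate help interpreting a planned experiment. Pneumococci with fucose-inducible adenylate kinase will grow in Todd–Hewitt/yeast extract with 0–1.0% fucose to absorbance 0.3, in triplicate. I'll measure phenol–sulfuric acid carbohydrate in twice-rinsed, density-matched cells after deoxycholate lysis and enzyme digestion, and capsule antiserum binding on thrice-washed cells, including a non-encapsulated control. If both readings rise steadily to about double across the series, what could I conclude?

Let's follow the sugar first. Fucose reacts in the phenol–sulfuric assay, and 1% is 10 mg/ml. Two rinses at roughly a hundredfold each would leave about 1 µg/ml, so poorer rinsing could inflate the carbohydrate reading. Free fucose would hardly double capsule antibody binding on thrice-washed cells, though, so carry-over is an unlikely explanation for both.

Now we follow the capsule. Some stays attached, while some is shed and discarded with the medium and washes. Both assays see only the retained part, so doubling could reflect more synthesis or less shedding.

Finally, fucose and adenylate kinase rise together. Pneumococci generally cannot grow on fucose alone, which makes extra fuel an unlikely cause, but they do sense it, and the non-encapsulated control cannot reveal an effect on capsule regulation.

We could conclude that cell-associated capsule roughly doubles with induction, provided the non-encapsulated signal stays low. Adenylate kinase is the likeliest cause, possibly indirectly through energy supply and growth. To confirm that attribution, we would check that the enzyme rises and that capsule stays flat in the parent strain across the same fucose series. Claiming greater total production would also require measuring capsule in the supernatant.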